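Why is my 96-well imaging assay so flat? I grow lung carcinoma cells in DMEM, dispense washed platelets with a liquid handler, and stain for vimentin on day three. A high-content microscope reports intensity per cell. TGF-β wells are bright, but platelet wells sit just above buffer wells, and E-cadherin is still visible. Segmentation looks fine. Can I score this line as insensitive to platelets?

That score could be a false negative. Whatever instrument reads the plate, calcium in DMEM can dampen the response, probably because platelets activate on their way to the cells. E-cadherin does not settle the question, since it can remain despite strong vimentin induction.

Program an EGTA addition directly ahead of the platelet dispense. Assign columns to 0, 1, 1.5, 2, 2.5 and 3.5 mM, and rows to buffer, platelets (2 × 10⁷/mL) and TGF-β (20 ng/mL). In a final 80 µL, 8 µL of 20 mM stock gives 2 mM, approximately matching the calcium. Feed with two volumes of fresh medium at 24 hours and stain on day three.

Use whichever dose makes platelet wells brightest while preserving control intensities and attached cell counts. Keep the steps closely spaced, because anything over 3 mM may wipe out most of the signal.

This approach rests on sparse data, so let your own plate decide. Interpret junction staining cautiously too, because chelation itself can disturb calcium-dependent junctions.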